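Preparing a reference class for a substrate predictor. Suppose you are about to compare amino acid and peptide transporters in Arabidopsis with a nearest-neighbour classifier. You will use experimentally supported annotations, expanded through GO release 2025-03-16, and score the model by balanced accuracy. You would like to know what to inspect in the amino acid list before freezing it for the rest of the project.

Look for AtGLR3.3. This protein is gated by glutamate and conducts inorganic ions, yet this release counts it as an amino acid transporter. The fault is an is_a link placing GO:0004970 under GO:0015171. Evidence codes say nothing about such links, and model scores suffer too little to warn you.

To repair the class, set the allowed terms to GO:0015171 plus its descendants, minus GO:0004970 and its descendants. Remove any other contributing branch whose definition involves no amino acid passing through a membrane. Rebuild from direct annotations, letting proteins with other valid support stay, and confirm that familiar carriers are present.

If a channel survives, check whether your input was already propagated. Otherwise, find the term admitting it and examine both that term's links and the protein's annotations.

Automated outlier detection also catches this channel, but it can flag correctly labelled proteins, and deleting every flag has mixed effects on accuracy. Read the annotations behind any flag. Finish with a family and domain table, resolve the unexpected entries, and freeze the pruned list.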